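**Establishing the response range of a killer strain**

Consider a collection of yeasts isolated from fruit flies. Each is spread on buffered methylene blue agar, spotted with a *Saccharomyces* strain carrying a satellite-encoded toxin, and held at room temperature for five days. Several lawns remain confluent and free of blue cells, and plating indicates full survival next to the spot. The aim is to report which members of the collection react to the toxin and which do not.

Clearing, blue staining and colony counts all reflect inhibition or death, so their agreement cannot exclude a change in cell shape. A fully viable lawn may develop a late, white, raised halo enriched in elongated cells. A negative therefore requires extended incubation, microscopy and a toxin-free comparison.

1. Cure the producer on rich medium containing about 5 µM cycloheximide. Verify that the satellite double-stranded RNA is gone and that a sensitive lawn is no longer killed. Chromosomal toxin genes cannot be removed this way.
2. Spot the producer and its cured derivative on each lawn. Record clearing and staining near day five.
3. Continue incubating, and score white or raised rings separately, even if they resemble heavy growth. Because timing is uncertain, take the endpoint from a known halo-forming pair. Otherwise, inspection every two days for two weeks is reasonable but untested.
4. Collect lawn into buffered saline from the ring (or beside the producer if none forms), from beside the control, and from a distant area. Apply a fixed shape criterion in a counting chamber to obtain the elongated-to-normal ratio.
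5. Dilute to 1,000 cells/mL, spread 100 µL, and count colonies three days later. Relative viability equals the halo count divided by the distant-lawn count. Elongation and killing can occur together.
6. Compare about ten independent replicates, applying Welch's t-test where variances are unequal.

Give inhibition, death and morphology their own columns. Reserve "no response detected" for lawns lacking all three after extended incubation with working controls. Without late readings or microscopy, report "no killing detected; morphology not assessed."

Temperature, carbon source and nitrogen starvation also influence elongation, so attribute a halo to the toxin only when the cured derivative produces none. Strictly, this demonstrates dependence on the satellite. Evidence for these halos is limited, and their mechanism and frequency remain unknown, so check each isolate directly.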